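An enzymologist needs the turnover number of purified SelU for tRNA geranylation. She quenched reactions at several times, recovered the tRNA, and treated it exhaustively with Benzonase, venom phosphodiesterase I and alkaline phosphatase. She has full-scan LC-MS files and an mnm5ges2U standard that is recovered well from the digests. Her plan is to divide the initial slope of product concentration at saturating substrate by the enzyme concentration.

The turnover number inherits any error in product recovery. A geranylated residue can leave this digest as free nucleoside ([M+H]+ 440.221), as a dinucleotide (746.247), or as an unidentified species 154 Da above the nucleoside (about 594.2). If a constant fraction f emerges free, then:

Apparent kcat = f × true kcat.

Even a straight progress curve can thus give a low answer. Exhaustive digestion does not establish f = 1, because dinucleotide cleavage apparently feeds the heavier species. Neither does recovering a standard that requires no cleavage.

Search all retention times at 594.2 ±0.2, and extract the other two ions. Authenticate peaks through isotope patterns, modified-base fragments and absence from an enzyme-only blank. At each time, calculate product concentration as P = Σ(area/response factor), using each form's own factor. Then kcat = (dP/dt)/[SelU].

The evidence is only qualitative and supplies no value for f, so check that P stays constant across digestion times and doses. If substantial extra forms cannot be calibrated, validate another digestion or present kcat as a minimum.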